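Does an unchanged result mean that the missing process was unimportant? Yeast mothers use mitochondrial fission to help keep protein aggregates from their buds. Block fission and retention can stay high, because the mitochondria fuse into nets that hold the aggregates by different means.

Similarly, days of expressing the channel NaChBac can almost stop fly memory neurons from firing while leaving axonal calcium signals intact. Slow depolarisations and local adjustments probably admit the calcium. Both measurements survive because their source has changed.

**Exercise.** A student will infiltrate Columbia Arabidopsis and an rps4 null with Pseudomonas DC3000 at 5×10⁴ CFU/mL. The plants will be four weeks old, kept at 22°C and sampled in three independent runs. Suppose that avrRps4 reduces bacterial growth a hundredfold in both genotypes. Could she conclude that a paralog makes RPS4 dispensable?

**Solution.** She removes one contributor and observes only the total, so any replacement goes unseen. RPS4 corresponds to fission or firing, and backup resistance to the nets or the alternative calcium entry. She would underrate RPS4 and credit a paralog that she never tested.

Her result would show only that RPS4 was not detectably required at 22°C. This knockout can become fully susceptible at just 24°C while wild type still resists. Part of the cool-temperature cover comes from SNC1, a gene specific to Columbia.

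Laboratories differ on this effect, so she should check it by growing and infecting at 24°C, with empty-vector controls and unchanged light and humidity. To identify the backup, she should compare wild type, rps4, snc1 loss-of-function and double mutants at both temperatures, and treat her paralog likewise.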